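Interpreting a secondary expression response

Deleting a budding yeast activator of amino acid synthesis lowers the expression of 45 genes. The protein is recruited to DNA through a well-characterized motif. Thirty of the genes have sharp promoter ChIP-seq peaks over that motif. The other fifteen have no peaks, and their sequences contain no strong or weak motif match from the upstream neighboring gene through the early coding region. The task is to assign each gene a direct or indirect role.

The fifteen genes without peaks also lack anywhere for this activator to recognize their promoters. A blank ChIP track is misleading when a responsive gene carries a proximal motif whose occupancy could have escaped crosslinking or antibody capture. Such a gene would remain a candidate until tested by other means. Here the search covered the whole promoter and the region past the start site, leaving no such motif to investigate.

Proceed with the ordinary classification. Report the thirty genes as likely direct and the fifteen as likely indirect. No additional binding assay is needed for those labels.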